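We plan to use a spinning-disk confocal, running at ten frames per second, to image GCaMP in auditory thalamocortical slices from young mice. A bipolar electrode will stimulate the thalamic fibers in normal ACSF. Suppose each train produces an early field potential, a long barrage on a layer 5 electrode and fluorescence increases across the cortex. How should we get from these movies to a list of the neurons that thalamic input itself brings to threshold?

Most people would first lower the current until the barrage disappears. To see why that can fail, consider what the camera counts.

At current I, let D(I) be the number of directly driven cells and N(I) the number firing only during the barrage, a recurrent burst called an UP state. Both can fire within one 100 ms frame, so the count is R(I) = D(I) + N(I). With strong stimulation, N dominates.

Lowering I works only if N vanishes while D remains substantial. Yet UP states can begin below the current needed for detectable early spikes. Evidence for this ordering is limited, and its cause is unsettled. Check it by stepping through about 10–150 μA, scoring pulse-locked spikes and UP states separately in layers 4 and 5. If early spiking is reliable and plateaus below the burst threshold, keep normal ACSF. Otherwise, remove N through the bath:

1. Monitoring layer 5 multiunit activity, find a current, typically 50–100 μA, at which four pulses at 40 Hz evoke UP states on consecutive trials in normal but not high-divalent ACSF.
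2. Make that solution with 4 mM Ca²⁺ and 4.2 mM Mg²⁺, replacing phosphate and sulfate salts with chlorides. Alternatively, use 40 μM APV.
3. Image once UP states are gone and the early field potential remains. The count can fall to a tenth or a fifth.
4. Patch some responders, looking for EPSP latency under 5 ms, spike latency under 10 ms and jitter under 1 ms. Directly driven Martinotti-like cells can fire later. Spikes surviving 10 μM CNQX plus 40 μM APV indicate antidromic firing.

The new count is approximately fD(I), where f is the fraction of direct responders still firing. The field potential reflects synaptic input, so it cannot establish that f equals one, and f may differ among cell types. Report the list as a possibly biased subset, and follow a few direct responders on-cell through wash-in if completeness matters.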